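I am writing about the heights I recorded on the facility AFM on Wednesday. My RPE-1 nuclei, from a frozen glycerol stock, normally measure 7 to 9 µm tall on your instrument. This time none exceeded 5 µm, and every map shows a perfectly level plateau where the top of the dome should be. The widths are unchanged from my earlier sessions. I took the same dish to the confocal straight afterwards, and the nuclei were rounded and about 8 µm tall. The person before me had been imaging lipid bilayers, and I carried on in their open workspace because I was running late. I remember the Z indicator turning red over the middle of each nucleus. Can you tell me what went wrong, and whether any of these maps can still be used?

You almost certainly inherited a reduced Z range from the bilayer workspace. The red indicator showed the piezo reaching its retraction limit, so everything taller was recorded as a plateau. Your confocal check confirms that the nuclei were fine.

The maps remain usable for widths and footprints, but discard heights, volumes and any stiffness values on or near the plateaus. The missing tops cannot be recovered, so use Wednesday's confocal heights, labelled as such.

Next time, load your own workspace, restore the full Z range and check the setpoint and cantilever calibration. Scan one nucleus first. If it still clips, adjust the head height so that the glass sits near the extended end of the piezo's travel, leaving at least 11 to 12 µm for retraction.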